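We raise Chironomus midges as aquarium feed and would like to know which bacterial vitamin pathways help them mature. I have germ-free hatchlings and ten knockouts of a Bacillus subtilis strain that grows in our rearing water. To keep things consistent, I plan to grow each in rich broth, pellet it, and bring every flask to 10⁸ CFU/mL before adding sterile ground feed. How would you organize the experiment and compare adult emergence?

What catches my eye is the 10⁸ CFU/mL of broth-grown cells going to an animal that eats bacteria. Those cells can take up vitamins from the broth, so a knockout may deliver the very nutrient it cannot make. Emergence could look entirely normal even when the pathway matters. Begin near 10³ CFU/mL, so the bacteria have to build their biomass from your feed.

Establish the dose first. The approach has only narrow support from mosquitoes, and the feeding explanation is probable but unproven. Rear midges with the parent at 10³, 10⁴, 10⁶ and 10⁸, alongside bacteria-free flasks and any known defective mutant. Pick the smallest dose at which the parent gives reliable emergence.

Wash your pellets and make serial dilutions in sterile water. Multiply the desired density by the final volume and divide by the stock density to get the volume needed. A 100 mL flask at 10³ takes 1 mL of a 10⁵ CFU/mL suspension. Check it on plates.

Then test all ten knockouts at that dose on identical rations, in replicate flasks and independent runs. Do not preselect them at 10⁸, because you would discard the ones whose defects it hides. Keep that dose for a parallel rescue test.

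Vitamin mutants may grow poorly on the feed, so plate the water at intervals, and plate washed, homogenized larvae through the fourth instar. A strain that cannot multiply there cannot be judged from a small inoculum.

Tally emergence, arrested larvae, pupal deaths and days to adulthood. Compare emergence with a binomial mixed model that treats run and flask as random effects.

Where emergence falls but bacterial numbers match the parent's, you have a candidate metabolic contribution to confirm by complementation. Rescue at 10⁸ would agree with the inoculum serving as food. Where bacterial numbers fall too, withhold judgment and try intermediate doses.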